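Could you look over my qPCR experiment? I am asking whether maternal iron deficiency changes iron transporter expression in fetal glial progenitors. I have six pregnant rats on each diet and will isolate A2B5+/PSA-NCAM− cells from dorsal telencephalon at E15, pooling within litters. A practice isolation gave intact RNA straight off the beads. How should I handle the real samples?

Add a week of selective culture before extracting RNA. Expect only a fifth to a quarter of your isolate to be progenitors. The remainder are postmitotic neurons with the same surface markers, which stricter sorting cannot remove. An apparent diet effect could therefore be entirely neuronal.

1. Stain some of each isolate for βIII-tubulin, since that estimate rests on little evidence. Total cells multiplied by the negative fraction gives your approximate progenitor yield.
2. Seed the rest onto fibronectin/laminin at 37°C, using serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF.
3. Passage twice over about seven days, discarding unattached cells. Neurons drop out because they adhere and survive poorly here.
4. Confirm that a sister culture has no βIII-tubulin+ cells among 300, and consider a further passage if any remain.
5. Rinse and lyse, matching culture time and passage number across both diets.

Your conclusions will concern culture-expanded cells, in which a dietary effect might fade. If you need their state in the embryo, pilot single-cell sequencing of fresh tissue.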